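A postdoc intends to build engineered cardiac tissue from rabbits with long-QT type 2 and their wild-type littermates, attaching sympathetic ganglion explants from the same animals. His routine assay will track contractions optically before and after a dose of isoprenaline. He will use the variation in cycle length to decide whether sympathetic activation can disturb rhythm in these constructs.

A steady rhythm would leave his question unanswered. Human KCNH2-mutant muscle with mutant sympathetic organoids stays regular on isoprenaline yet becomes irregular on nicotine under atropine. He must check whether rabbit tissue does likewise.

Starting from the human doses, he should treat both innervated genotypes with 1 µM isoprenaline and, separately, 30 µM nicotine under 100 nM atropine, comparing changes in cycle-length standard deviation. Ganglion-free mutant constructs also need the nicotine challenge, where irregularity beyond their own baseline would suggest direct drug action. Approve the plan once these arms are added.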